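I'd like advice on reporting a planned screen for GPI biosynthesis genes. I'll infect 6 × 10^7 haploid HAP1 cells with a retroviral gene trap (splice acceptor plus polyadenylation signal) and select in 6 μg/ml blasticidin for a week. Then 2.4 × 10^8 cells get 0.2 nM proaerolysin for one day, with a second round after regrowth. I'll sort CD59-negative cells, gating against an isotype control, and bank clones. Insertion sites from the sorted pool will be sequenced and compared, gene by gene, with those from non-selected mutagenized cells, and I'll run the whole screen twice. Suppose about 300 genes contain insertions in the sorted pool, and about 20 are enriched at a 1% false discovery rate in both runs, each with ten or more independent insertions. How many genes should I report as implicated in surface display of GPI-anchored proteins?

Proaerolysin and the CD59 sort select for loss of surface GPI-anchored proteins whatever the cause, so some survivors may have a spontaneous mutation and carry an unrelated vector insertion. Could those bystanders put the wrong genes on your list? Each such clone contributes only its own insertion site or few sites, however much it expands. To create a false hit, ten or more independent bystander insertions would have to fall in the same gene, beyond what that gene collects in non-selected cells, and do so in both runs. That is very unlikely, because spontaneous GPI loss is unrelated to where the vector lands, and your control already accounts for large genes and integration hotspots.

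Bystanders can readily explain much of the remaining 280 or so genes, where simply containing an insertion is not evidence of involvement. The reproducibly enriched genes have the pattern expected when disruption causes the phenotype.

Report the roughly 20 genes as implicated in surface display of GPI-anchored proteins, giving the independent insertion counts and adjusted significance values for each run.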